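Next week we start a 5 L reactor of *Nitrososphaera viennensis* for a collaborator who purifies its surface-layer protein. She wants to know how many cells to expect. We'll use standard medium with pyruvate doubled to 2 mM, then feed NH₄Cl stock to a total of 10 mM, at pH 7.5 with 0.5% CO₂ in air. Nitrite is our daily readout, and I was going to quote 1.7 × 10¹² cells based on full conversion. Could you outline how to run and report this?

Measure the cells themselves, especially once nitrite passes about 5 mM. Extract DNA from a known volume, calibrate it against 16S qPCR, and divide by about 3.4 fg per cell. Under your feeding scheme, growth halts around 6 mM nitrite but nitrite production does not, so the figure you planned to quote would leave her roughly 40% short.

Next, match pyruvate to ammonium at 1:2 over the whole run, which makes 5 mM. That proportion works for routine cultures, although its effect on this fed-batch stall remains untested.

If density flattens, distribute culture into replicate tubes with ammonium. Leave some alone, restore pyruvate to 1:2 in others, and give a third set trace elements plus iron. Watch cells and nitrite for several days, then give the reactor whichever addition works. If you have no time for tubes, make sure added pyruvate totals 5 mM and feed fresh medium with 10 mM ammonium and 5 mM pyruvate at about 25 mL per hour, keeping the volume constant.

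For now, quote 1 × 10¹² cells, based on the plateau of 2 × 10⁸ per mL. Send her the measured total with the pellet.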